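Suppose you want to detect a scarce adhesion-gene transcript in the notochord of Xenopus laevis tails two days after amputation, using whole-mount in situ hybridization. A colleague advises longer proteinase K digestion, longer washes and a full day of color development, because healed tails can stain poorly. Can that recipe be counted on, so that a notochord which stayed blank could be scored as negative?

No, a blank would not prove absence. The recipe does detect xRas-dva1 and xRas-dva2 in one- and two-day notochords, but the evidence is qualitative and nobody has established which steps matter. It uses 15 minutes of proteinase K, conventionally starting at 10 µg/mL at room temperature, 10-minute washes in PBS with 0.2% Tween, and 24 hours in BM Purple with levamisole.

The test you need follows from how color forms. Specific stain requires transcript, reagents that reach it, and enough development. A blank can therefore reflect a shortfall in any of these, and healing probably reduces the second.

To separate them, vary access while holding expression fixed. Fixation stops expression from changing, so fix your two-day tails and then recut half. Run both halves through your ordinary protocol, with fresh cuts to verify the run. An opening might also trap reagent, so include sense probes and discount whatever they reproduce.

If both halves stain specifically, change nothing. If both are faint, try longer development, allowing for low or declining expression. If only recut tails stain specifically, open your samples or try the recipe, tuning it on healed tails with equally treated sense controls.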